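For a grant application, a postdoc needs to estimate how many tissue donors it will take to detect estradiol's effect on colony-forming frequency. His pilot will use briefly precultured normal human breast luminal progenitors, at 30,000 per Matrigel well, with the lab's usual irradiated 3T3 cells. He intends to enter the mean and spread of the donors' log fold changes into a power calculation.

A fold change depends on its baseline, and in these cultures feeders nearly double the baseline. Estradiol's remaining gain is real but slight, whereas more crowded gels without feeders give around twofold. Because required sample size climbs steeply as an effect shrinks, this pilot could make him budget for far too many donors.

He should culture 50,000 progenitors per 96-well gel without fibroblasts, using phenol red-free materials. A week of growth should precede a week of 10 nM estradiol or vehicle. Identical colony assays, which may contain feeders, then give each donor's ratio of colonies per epithelial cell plated.

He should not simply assume twofold, because results are mixed across labs and sparse seeding may contribute to the weaker response. One sort should be tested with and without 200,000 feeders at matched progenitor numbers, to see whether they raise the control and compress the ratio. He can also explore PGR, GREB1, H19 and ESR1 at 24 hours, without dropping donors merely for unchanged PGR and TFF1. The power calculation should use his own feeder-free ratios.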